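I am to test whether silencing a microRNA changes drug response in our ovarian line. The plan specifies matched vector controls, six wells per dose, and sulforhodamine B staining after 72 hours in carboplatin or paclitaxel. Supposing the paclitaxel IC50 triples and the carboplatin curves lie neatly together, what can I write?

I notice that two agents with different speeds share one stopping time. A clock that suits the quicker process can run out before the slower one shows anything. Prion-infected brain slices from normal mice pose this problem: examined on a schedule meant for faster tissue, they seem spared, though neuron loss is coming.

My vector cells could be in that position. Carboplatin damages DNA slowly, and cells that will die probably sit arrested for days, full of stainable protein. Sensitive cells would then look as tolerant as resistant ones, and I would wrongly call the effect paclitaxel-specific.

So overlap at 72 hours cannot establish unchanged carboplatin sensitivity. It can hide more than tenfold resistance, though that size rests on one model. Six agreeing wells show precision, and paclitaxel vouches only for its own timing. I could write, "No carboplatin difference was detected at 72 hours; longer exposures were not tested." Before saying more, I'll run 72 and 120 hours side by side in three independent experiments, adding lower doses and keeping untreated wells growing throughout.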